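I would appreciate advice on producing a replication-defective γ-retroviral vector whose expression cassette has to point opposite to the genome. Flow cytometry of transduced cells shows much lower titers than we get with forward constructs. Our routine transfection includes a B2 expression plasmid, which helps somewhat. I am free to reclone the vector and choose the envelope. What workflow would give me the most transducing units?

Reclone to stop the antisense transcript early, and then drop B2. Your opposing transcripts form double-stranded RNA, whose effects B2 only partly relieves. Preventing that RNA works better. Keeping B2 as insurance can then reduce titer, possibly because it binds structured parts of the genome and interferes with packaging.

Start by inserting an intron in the genome's orientation, 10–30 nucleotides downstream of where the inverted promoter initiates. Inside it, put a polyadenylation signal acting on the antisense strand, trimmed so the genomic transcript reads through. The intron is removed before packaging, leaving a working cassette for target cells. Choose a backbone with no splice sites flanking the packaging signal, as these might compete.

Next, transfect just the transfer, packaging and envelope plasmids. Save B2 for inverted constructs you have not converted. Producers should show almost no reporter, even from a strong promoter.

Measure the harvest at a dilution that transduces less than 20% of cells:

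TU/mL = positive fraction × cells seeded ÷ supernatant volume in mL.

With an ecotropic envelope, one to a few million is a reasonable goal. Confirm splicing by checking that positive cells glow as strongly as those receiving an insert-free vector.

If you fall short, revisit the splice sites and then the envelope. VSV-G permits entry into producers, where spliced progeny may recreate the original problem. Knocking down V-ATPase, or giving 20 nM bafilomycin A1 for three hours ahead of the next day's medium change, may recover part of the loss.

Finally, make every additive earn its place individually in three or more side-by-side preparations, with total DNA matched using empty plasmid. Evidence against B2 is limited to an ecotropic system, and evidence for reducing acidification is lentiviral. If you choose a VSV-G γ-retroviral vector, check both yourself.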